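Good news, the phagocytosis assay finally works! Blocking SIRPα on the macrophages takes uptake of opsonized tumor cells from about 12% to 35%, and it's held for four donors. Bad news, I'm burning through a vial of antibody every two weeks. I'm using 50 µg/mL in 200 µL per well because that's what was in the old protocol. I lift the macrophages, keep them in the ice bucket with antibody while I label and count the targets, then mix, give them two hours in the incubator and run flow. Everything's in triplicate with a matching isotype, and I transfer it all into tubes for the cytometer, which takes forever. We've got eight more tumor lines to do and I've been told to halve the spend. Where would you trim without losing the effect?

I'd trim the volume you block in first, then the concentration. You currently use 10 µg per well. Preincubating the macrophages in 50 µL at the same 50 µg/mL takes only 2.5 µg, and adding targets to reach 200 µL still leaves 12.5 µg/mL during the assay. That saves 75%, and many SIRPα blockers work well at around 10 µg/mL. Give them a consistent 20 to 30 minutes on ice and leave the antibody in, so it can cover receptors that reach the surface on warming.

Before committing, compare your current condition with the small-volume version at final concentrations of 25, 12.5, 5 and 2 µg/mL, using your established tumor line and two donors. Keep cell numbers and opsonizing antibody constant. Choose about twice the lowest concentration that gives the full effect, to allow for donor variation. Even 25 µg/mL meets your target, and the isotype drops to match.

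Next, go from triplicates to duplicates if your wells agree closely, which saves another third. Keep the number of donors, since they are your real replicates. Run several tumor lines per macrophage harvest, blocking the cells in one batch and sharing one established line as the positive control. Each new line still needs opsonized targets with blocker and with isotype, plus an unopsonized baseline. If one doesn't respond, check its CD47 and target antigen levels before raising the dose. Should the effect really need 50 µg/mL throughout, halve the assay to 100 µL with half the cells, provided you still collect a few thousand macrophages per well.

As for the tubes, run the coculture and staining in an ultra-low-attachment round-bottom 96-well plate and borrow a cytometer with a plate loader. Failing that, use a multichannel to transfer into racked 1.2 mL cluster tubes, which drop inside ordinary flow tubes on many instruments.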